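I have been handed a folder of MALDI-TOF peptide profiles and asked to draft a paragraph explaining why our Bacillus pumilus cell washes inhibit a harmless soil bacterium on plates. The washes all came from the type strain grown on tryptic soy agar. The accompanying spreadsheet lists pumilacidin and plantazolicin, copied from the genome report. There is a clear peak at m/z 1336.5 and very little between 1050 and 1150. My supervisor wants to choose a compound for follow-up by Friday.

I cannot credit pumilacidin on that spreadsheet's authority. Even a type strain may carry the genes and lack the compound, and we could spend months chasing it. Cell washes are the right place to look, since broth would be more likely to show bacillibactin, but I need an established producer extracted in parallel before trusting the gap. If its ladder appears and ours stays missing, pumilacidin leaves my explanation for these washes. The 1336.5 peak makes plantazolicin a candidate, pending fragmentation and a test of whether activity follows it.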